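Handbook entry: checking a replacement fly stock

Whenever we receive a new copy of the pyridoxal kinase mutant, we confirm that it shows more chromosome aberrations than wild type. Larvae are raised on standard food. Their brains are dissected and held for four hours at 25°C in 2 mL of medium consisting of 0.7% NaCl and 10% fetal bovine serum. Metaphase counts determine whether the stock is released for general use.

Use the ordinary colchicine arrest. Mutant spindles resist colchicine after incubation in 1% glucose, and that is when 1.7 mM tyrosine is worth including. This medium contains no added sugar, so both genotypes should lose their spindles without it.

1. Add colchicine to 10 µM at 2.5 hours. The remaining 90 minutes allow spindles to disassemble and metaphases to accumulate.
2. Apply hypotonic treatment, then fix and squash the brains. Swelling separates the chromosomes so that breaks can be seen.
3. Code the slides before reading them, so that knowledge of genotype cannot influence doubtful calls. Note any anaphases as a routine check on arrest.
4. Aim to read 800 metaphases across eight or more brains of each genotype, because most cells will be undamaged.
5. Record 100 × aberrations / metaphases separately for each brain, so that variation between animals stays visible.
6. Release the stock if it clearly exceeds wild type. Expect roughly 6 aberrations per 100 cells in the mutant and fewer than 1 in wild type.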